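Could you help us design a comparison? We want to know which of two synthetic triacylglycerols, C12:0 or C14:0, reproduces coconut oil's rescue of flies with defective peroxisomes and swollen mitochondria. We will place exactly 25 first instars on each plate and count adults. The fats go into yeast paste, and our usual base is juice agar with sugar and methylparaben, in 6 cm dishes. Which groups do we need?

Uneven crowding is the usual complaint about survival assays, and your fixed count disposes of it. Less obviously, your base contains an ingredient that is active against the damaged organelle. Whatever is held constant can still change how one treatment behaves, and replication just repeats the distortion.

Here that ingredient is methylparaben, or nipagin. Its mitochondrial toxicity probably compounds a mild toxicity of the synthetic fats, though impurities or microbes might contribute. Both candidates could look useless, sending you off to fix their absorption.

Before any reformulation, allow for nipagin erasing a pure fat's benefit on food where the whole oil still rescues. Use four diets: unsupplemented, C12:0, C14:0 and 5% oil. Serve each on fresh agar with and without nipagin, to mutants and healthy flies, with five or more plates apiece. Even a small loss of healthy flies suggests that a preparation does some harm. Above all, keep the unsupplemented mutants without nipagin, since they distinguish true rescue from mere relief at losing the preservative.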